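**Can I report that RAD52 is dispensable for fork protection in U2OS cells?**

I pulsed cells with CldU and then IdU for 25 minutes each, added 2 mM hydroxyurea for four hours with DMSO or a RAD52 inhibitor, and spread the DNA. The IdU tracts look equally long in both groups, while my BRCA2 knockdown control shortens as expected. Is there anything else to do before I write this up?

**Best answer**

Direct spreading is the standard test, but a tract stains as long as one labelled strand survives. If MRE11 removes only one strand of a reversed fork's arm, as appears to happen under RAD52 inhibition, your fibres will look intact. Your BRCA2 control loses both strands, so it cannot exclude this.

Digest the surviving strand with S1 nuclease before spreading:

1. Repeat both treatments with and without 50 µM mirin, adding unstalled controls.
2. Permeabilise attached cells for 5–10 minutes in cytoskeletal buffer containing 0.5% Triton X-100.
3. Wash with PBS, then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6).
4. Give paired dishes 20 U/mL S1 or buffer alone for 30 minutes at 37°C.
5. Wash with S1 buffer, then 0.1% BSA in PBS. Scrape, pellet, lyse and spread.

Compare IdU lengths in dual-labelled fibres against identically digested DMSO samples. Shortening that needs S1 and is rescued by mirin supports hidden degradation. The evidence comes from one fibroblast line and one inhibitor, and S1 also cuts gaps, so confirm nascent-strand exposure in your cells by non-denaturing staining after a 20-minute IdU pulse.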